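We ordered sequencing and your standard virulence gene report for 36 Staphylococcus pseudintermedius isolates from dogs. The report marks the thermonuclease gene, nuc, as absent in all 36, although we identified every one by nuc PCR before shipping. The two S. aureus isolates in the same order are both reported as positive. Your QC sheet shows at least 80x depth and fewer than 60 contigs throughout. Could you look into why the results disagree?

The likeliest explanation is that our screen uses an S. aureus nuc reference. The S. pseudintermedius gene is divergent enough to miss the usual matching thresholds, which is also why nuc PCR can distinguish the species. That fits both S. aureus being positive, and poor sequencing would not explain 36 negatives with those QC figures.

To confirm this, we will:

1. Check which nuc reference and cutoffs were used, and look for hits that were filtered out. We will also run a published S. pseudintermedius genome known to carry nuc with identical settings. If that is negative too, the screen cannot tell us whether your isolates have the gene.

2. Search all 36 assemblies with S. pseudintermedius nuc. Full-length, nearly identical matches would confirm a reporting problem, and we would then issue a corrected report.

3. Map the reads to that gene for any isolate still negative, and check its species by average nucleotide identity against the type strain, expecting at least 95 to 96%.

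You don't need to send new material or repeat your PCRs. For an immediate check, BLAST one assembly against nuc from a published S. pseudintermedius genome.

Meanwhile, please treat the other "absent" calls as provisional too. A database built around S. aureus can also miss S. pseudintermedius genes such as lukS-I, lukF-I, siet, expA, expB and the sps adhesins, so we will include species-specific references for these in the reanalysis and cross-check the calls by annotating the assemblies. We're sorry for the confusion.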